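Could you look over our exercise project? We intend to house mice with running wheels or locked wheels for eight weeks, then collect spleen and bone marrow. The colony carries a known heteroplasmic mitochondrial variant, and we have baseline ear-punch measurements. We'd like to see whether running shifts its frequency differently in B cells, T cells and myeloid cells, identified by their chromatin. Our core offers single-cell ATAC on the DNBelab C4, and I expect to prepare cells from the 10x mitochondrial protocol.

The main change I'd make is to fix in cold absolute methanol. The 10x protocol calls for formaldehyde, which can give low mitochondrial DNA (mtDNA) recovery on C4. With few molecules covering your variant, each cell's heteroplasmy estimate becomes noisy and a modest shift is harder to see. Methanol works on mouse spleen and marrow, and you can expect about half the fragments to be mitochondrial.

Prepare single-cell suspensions and proceed as follows, spinning for 5 minutes at 4°C each time.

1. Hold the cells in 1 mL of precooled absolute methanol for 10 minutes on ice.
2. Collect them at 300 × g, gently resuspend in 1 mL of cold PBS and repeat the spin.
3. Incubate for 10 minutes on ice in 100 µL of permeabilization buffer (10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA, 0.1% NP-40).
4. Dilute with 1 mL of wash buffer, which is that recipe at pH 7.4 with no NP-40. Spin at 400 × g and wash twice at that speed.
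5. Suspend in PBS containing 1% BSA, count using DAPI and move on to the DNBelab C Series Single-Cell ATAC Library Prep Set.
6. Mask nuclear mtDNA copies in the reference, align and deduplicate. Divide variant fragments by all fragments covering the site, summarize by cell type within each mouse, and compare the groups of mice.

Whether methanol beats formaldehyde in primary cells like yours is still open, so use the running period for a pilot. Mix spare splenocytes with human cells, fix half each way, and keep lysis and shallow sequencing depth equal. Look for higher unique mtDNA counts per cell with methanol, adequate nuclear fragments and transcription start site enrichment, and cross-species mtDNA of about 1% or less. Tune lysis and washes if purity or nuclear signal suffers, and revisit copy number and permeabilization if both halves yield little. Should the core have no pilot slot, process the whole cohort with methanol.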